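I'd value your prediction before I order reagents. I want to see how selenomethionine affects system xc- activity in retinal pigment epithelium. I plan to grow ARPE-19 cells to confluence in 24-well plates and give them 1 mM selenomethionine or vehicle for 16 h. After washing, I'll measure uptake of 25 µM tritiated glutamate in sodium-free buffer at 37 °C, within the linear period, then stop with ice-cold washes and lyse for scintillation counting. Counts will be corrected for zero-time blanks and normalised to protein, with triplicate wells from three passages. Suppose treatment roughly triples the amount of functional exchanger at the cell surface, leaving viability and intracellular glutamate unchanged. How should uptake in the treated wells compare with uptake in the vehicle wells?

After 16 hours of treatment, each cell has three times as many working exchangers and its usual glutamate pool. Washing removes extracellular selenomethionine and competing cystine. During the following minutes in warm, sodium-free buffer, sodium-dependent glutamate transporters fall largely silent, while system xc- swaps internal glutamate for labelled glutamate.

The cell could conceivably lose its treated state during these transfers, by withdrawing exchangers or running short of internal substrate. Either loss would need to be substantial within minutes. However, transporter turnover generally takes hours, the internal pool is millimolar, and glutamate-for-glutamate exchange does not drain it. Sampling within the linear period for both groups limits the return of label, and the cold washes then hold it inside.

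Label could also enter through other sodium-independent routes, which would compress the apparent increase. If those carried half of the vehicle uptake, tripling the exchanger would only double the total. That is unlikely here, because glutamate is anionic, crosses membranes poorly and is a poor substrate for neutral amino acid carriers, leaving system xc- as the dominant route at 25 µM. An illustrative background of 10 to 20% would still give a 2.6- to 2.8-fold increase, and zero-time blanks already remove immediate binding and trapped label.

Treated wells should therefore show roughly three times the vehicle uptake per milligram of protein, perhaps slightly less. The assay suits the question as planned, and a few wells with sulfasalazine or excess cystine would quantify the small residual background.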